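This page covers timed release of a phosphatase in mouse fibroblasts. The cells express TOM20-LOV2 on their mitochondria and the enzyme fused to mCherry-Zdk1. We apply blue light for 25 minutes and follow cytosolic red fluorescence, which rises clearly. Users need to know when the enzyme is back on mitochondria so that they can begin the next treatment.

Cytosolic signal falls only if mobile cargo finds accessible anchors, however quickly LOV2 reverts.

1. Pilot the full exposure, because plain TOM20-LOV2 tends to aggregate and may recapture poorly despite good release. Evidence is limited to one cargo and cell line.
2. Calculate each cell's bleach-corrected recovery, (lit − final)/(lit − baseline), since averages hide failures. Proceed with cells near 1 whose mitochondria regain cargo.
3. If recovery is incomplete, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Record at least double the cells, because about half may still fail.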